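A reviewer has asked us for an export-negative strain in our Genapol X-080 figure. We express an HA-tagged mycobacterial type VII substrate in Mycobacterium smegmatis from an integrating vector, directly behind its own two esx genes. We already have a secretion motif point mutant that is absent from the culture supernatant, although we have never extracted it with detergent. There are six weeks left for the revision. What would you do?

Start deleting the esx pair from your vector now, keeping the promoter and the tagged substrate gene intact, including its ribosome-binding site and motif. Losing the pair can clear both extract and supernatant. Your mutant's empty supernatant does not validate it, since motif mutants can stay as extractable as wild type.

Compare all three strains across whole cells, supernatant, extract and extracted pellet, including lysis and surface markers. Precedent is sparse, so call a strain export-negative only when its cells contain substantial substrate and both external fractions lack it.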